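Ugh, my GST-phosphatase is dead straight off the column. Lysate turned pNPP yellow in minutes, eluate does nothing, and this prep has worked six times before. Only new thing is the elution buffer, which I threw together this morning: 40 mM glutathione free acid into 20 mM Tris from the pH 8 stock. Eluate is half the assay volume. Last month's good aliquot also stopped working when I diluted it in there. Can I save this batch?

Possibly, but neutralise it now. Your elution buffer is almost certainly around pH 3 to 4, because 40 mM glutathione free acid overwhelms 20 mM Tris. A drop on pH paper will confirm it.

On ice, gently mix in about a tenth volume of 1 M Tris pH 8, adding more until it reaches about 7.5. Leave it for 30 to 60 minutes, spin out any precipitate and desalt into storage buffer. Reassay beside an untouched good aliquot. The eluate may just have acidified your assay, which also makes nitrophenol colourless, so the enzyme could be fine.

If it stays dead, it has probably denatured, and a fresh prep is a better bet than refolding. Elute that with 10 to 20 mM glutathione in 50 mM Tris, adjusted to pH 8 after the glutathione dissolves.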